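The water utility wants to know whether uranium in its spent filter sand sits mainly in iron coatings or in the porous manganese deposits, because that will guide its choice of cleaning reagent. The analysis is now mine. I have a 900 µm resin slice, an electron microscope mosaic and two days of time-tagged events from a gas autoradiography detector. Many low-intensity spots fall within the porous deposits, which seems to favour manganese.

Porous regions are also where I would expect trapped air. In a slice so far above 100 µm, surface pockets can register as weak sources, probably through discharge. Simply totalling counts by mineral could therefore credit manganese with uranium it does not contain. Energy spectra are unreliable for separating the two, and moving the slice carries the pockets along.

I will give every spot a time course of 24 two-hour bins. Uranium should hold steady. A climb over the first several hours followed by a plateau points to air, especially above a void in the mosaic. A fading trace suggests dust or electronics.

For noise, I will test Σ(n − m)²/m against chi-square with 23 degrees of freedom, using raw counts n and their mean m. If m is five or less, I will pool bins and reduce the degrees of freedom accordingly. Traces with very few events stay undecided.

Only then will I total the steady spots by mineral and seek confirmation from elemental maps. If undecided spots could reverse the answer, I will thin the slice and measure again.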